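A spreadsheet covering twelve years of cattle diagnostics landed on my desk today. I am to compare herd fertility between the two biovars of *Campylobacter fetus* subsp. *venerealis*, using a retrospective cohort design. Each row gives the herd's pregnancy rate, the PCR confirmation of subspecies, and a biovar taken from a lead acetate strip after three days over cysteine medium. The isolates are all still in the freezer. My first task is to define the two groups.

My "venerealis" group probably contains intermedius, because a three-day strip overlooks about a fifth of that biovar. Using the labels as they stand could blur any fertility difference. Before modelling, I will recode the negatives as unresolved and have them regrown, with an uninoculated control and readings on days three and five. Most slow H₂S producers should blacken the paper by then and move to the intermedius group. A few will not, so L-cysteine transporter PCR will place the rest: 310 bp stays venerealis, and 714 bp moves across.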